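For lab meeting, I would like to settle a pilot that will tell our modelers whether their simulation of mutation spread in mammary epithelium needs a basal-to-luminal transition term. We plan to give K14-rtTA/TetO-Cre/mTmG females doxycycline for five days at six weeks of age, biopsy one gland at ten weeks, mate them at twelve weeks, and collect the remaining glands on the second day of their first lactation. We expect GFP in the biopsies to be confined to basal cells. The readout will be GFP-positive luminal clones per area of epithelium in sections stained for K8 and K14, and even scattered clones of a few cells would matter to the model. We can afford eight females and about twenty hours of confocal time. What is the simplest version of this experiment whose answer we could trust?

The obvious reading would be that basal-only GFP at ten weeks, followed by luminal GFP in lactation, demonstrates a transition. That holds only if luminal cells cannot acquire the label independently.

Luminal cells labelled during the pulse should appear in the biopsy, although very rare ones could escape sampling. Residual doxycycline is unlikely to matter by mating, more than five weeks after withdrawal. Wounding can provoke basal plasticity, but the scored glands are the unoperated ones. Thin GFP-positive myoepithelial processes can mimic luminal labelling, but confocal stacks with K8 and K14 should distinguish them.

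Recombination without doxycycline remains possible. TetO-Cre can leak, and pregnancy or lactation might change its expression or that of the K14 driver. One such event in an expanding luminal population would leave a small, permanent GFP clone, exactly the signal of interest. The biopsy cannot exclude this because it precedes pregnancy. Since even scattered clones would change the model, this background has to be measured at the same endpoint.

The simplest trustworthy pilot is therefore to randomize eight triple-transgenic females, ideally littermates, into four given doxycycline and four never exposed, with identical biopsy, mating and collection. Allowing two confocal hours per female for lactating tissue uses 8 × 2 = 16 hours, leaving 20 − 16 = 4 for biopsies. Score equal, systematically sampled epithelial areas on coded slides, counting only K8-positive, K14-negative cells enclosed by their own GFP membrane, with each mouse as one replicate.

The modelers should add the term if pulsed females have basal-only biopsies and luminal clones consistently above the untreated level. Similar counts in both groups would not support it, and an absence of clones despite good basal labelling would set an upper bound on the rate. Little or no excess is the expected result, with moderate confidence, because postnatal mammary lineages are largely self-maintaining, but four mice per group cannot exclude very rare transitions.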